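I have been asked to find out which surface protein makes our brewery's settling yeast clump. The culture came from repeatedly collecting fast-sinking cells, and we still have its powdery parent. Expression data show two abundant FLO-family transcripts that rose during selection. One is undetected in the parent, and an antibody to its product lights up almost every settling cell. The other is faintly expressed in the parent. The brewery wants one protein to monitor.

I should test both proteins for function at the same time. Collecting sinking cells enriches everything those cells display, so the exclusive protein could be a passenger despite its impressive staining. The other might cause all the clumping and simply be too scarce in the parent to matter. I will work through it in this order.

1. I will keep both enriched transcripts and check for any other abundant ones. Predicted sugar-binding domains will set priorities without eliminating anything.

2. I will make the N-terminal adhesion domain of each candidate in the first round, with a separate neighboring region as a comparator and second immunogen.

3. I will measure binding to the powdery parent by flow cytometry, in buffer containing calcium, alongside known binding and non-binding proteins. I will start at 100 µg/ml for an hour on ice. That condition comes from red cell assays, so I must titrate it for yeast.

4. I will raise antibodies against both candidates together and compare their effects on clumping, starting across 0.1–100 µg/ml with an irrelevant antibody as control. If whole IgG bridges the cells, I will use Fab fragments.

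5. I will stain dispersed cells from both cultures with every antibody. If fractions p and q are positive, at least p + q − 1 react with both. Related proteins can cross-react, so I will check any overlap with the second-region antibodies, cross-adsorption and two colors.

6. I will recommend a protein when its surface staining, binding and antibody inhibition agree. A candidate failing both functional tests is probably a passenger, although failed inhibition alone could just mean a poor antibody. If nothing binds, I will check folding, then other domains and other protein families.

I do not yet know that these cells carry both proteins, and both might contribute. Still, a few extra constructs now are cheaper than starting immunizations again.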